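How much of a result belongs to the handle on the molecule? I've been reading about rhodopsin pumps, which move ions when lit. In frog egg cells, even a short tag on the tail can wipe out a good pump's current, possibly by getting in its way or keeping it from the surface.

RNA chemists meet the reverse. A probe meant to crosslink to a compound's target catches many bystander RNAs when its capture tag is already attached, probably because the tag or linker is slightly sticky. So a handle can subtract behaviour or add it. Now for my own job.

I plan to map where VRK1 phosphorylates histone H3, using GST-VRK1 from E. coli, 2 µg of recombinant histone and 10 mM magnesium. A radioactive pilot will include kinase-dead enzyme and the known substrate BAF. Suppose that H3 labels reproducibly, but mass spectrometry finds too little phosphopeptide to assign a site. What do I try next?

Before scaling up, I notice that my only enzyme has a handle too, one big enough to alter its choice of partners. H3 could be my bystander RNA. More enzyme might then buy me a beautifully mapped site that VRK1 alone barely touches.

In fact, cutting off GST can abolish H3 radiolabelling and leave the established substrate's unchanged. I can't assume stickiness, since altered shape or a contaminant might also explain it. BAF only proves activity, and the dead mutant loses everything, whatever its origin.

So my next experiment is a split preparation, half cleaved and cleaned of tag and protease, half mock-treated. I'll add His-VRK1, though the pumps warn me against relying solely on a small tag. Each form gets both substrates, with matched molarity, time and exposure, in the linear range. I'll scale up for mapping only if the H3/BAF ratio is similar across forms.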